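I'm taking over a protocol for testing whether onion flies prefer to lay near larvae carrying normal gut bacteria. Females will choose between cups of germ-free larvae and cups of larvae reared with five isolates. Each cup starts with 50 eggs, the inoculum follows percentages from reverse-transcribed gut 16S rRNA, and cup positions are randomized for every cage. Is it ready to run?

A preference for one side of the cage is the standard worry, and randomizing positions covers that. I'm less comfortable with percentages that describe cell contents being used to dispense whole cells. Contents differ with species and growth rate, so a well-filled minority can pass for a majority, and the recipe then makes it one.

If rRNA does that to our top strain, the colonized cups won't represent normal larvae. They might even hold mostly dead ones. Females could be responding to corpses or to less feeding damage, and I'd report it as a response to gut bacteria.

Having the right five strains is no guarantee. Onion maggots can thrive on a DNA-proportioned mixture yet survive worse than germ-free larvae on an RNA-proportioned mixture of the same isolates. Other groups' experience is mixed, so I need to see how our colony behaves.

Before any choice tests, I'll redo the percentages from bead-beaten DNA of replicate gut pools, equalize the strains' viable densities in nutrient-free buffer, and mix to the new shares. I'll rear trial cups beside natural-community and germ-free cups, scoring survival and weight, because hatch can look fine with a harmful mixture. Then I'll plate survivors' guts to confirm what they carry.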